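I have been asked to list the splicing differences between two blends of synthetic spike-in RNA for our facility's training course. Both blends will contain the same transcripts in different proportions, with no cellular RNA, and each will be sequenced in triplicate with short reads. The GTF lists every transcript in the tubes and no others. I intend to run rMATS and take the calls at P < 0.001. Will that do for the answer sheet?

Reads from a defined blend come from molecules that someone deliberately put in the tube, so the true transcript structures are known in advance. Changing their proportions changes the reads along the two paths of each event, and that is what rMATS tests.

When would I distrust its list? It builds candidates from the annotation, so a file containing unexpressed isoforms gives it extra candidates. The significant list can then grow considerably, gaining both real events and structures that aren't in the sample, and some false ones survive even my cutoff. That would call for a second run with only expressed isoforms and a look at the junction reads behind the extra calls.

But my GTF matches the contents of the tubes. An expressed-only version would be the same file, and I would just be repeating the run. With an exact annotation, I expect essentially no false structures at this threshold. EventPointer BAM would take roughly 30 times longer without its advantage in false calls. I'll run rMATS once and make the answer sheet from the calls at P < 0.001.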